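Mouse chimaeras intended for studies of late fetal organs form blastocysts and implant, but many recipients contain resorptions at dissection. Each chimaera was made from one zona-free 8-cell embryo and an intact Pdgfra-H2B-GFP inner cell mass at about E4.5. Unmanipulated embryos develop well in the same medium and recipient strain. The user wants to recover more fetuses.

An inner cell mass of this age has two different faces, epiblast and primitive endoderm. Endoderm that points away from the host stays on the surface in place of trophectoderm, so the embryo can implant but cannot reach term. Pairing at random is therefore a likely cause of these losses.

Before the partners touch, use fluorescence to turn the GFP-positive endoderm against the blastomeres, with the epiblast facing away. Stick them together in M2 with phytohaemagglutinin and recheck their position in culture. Discard blastocysts with GFP on the outer surface, however well they have cavitated.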